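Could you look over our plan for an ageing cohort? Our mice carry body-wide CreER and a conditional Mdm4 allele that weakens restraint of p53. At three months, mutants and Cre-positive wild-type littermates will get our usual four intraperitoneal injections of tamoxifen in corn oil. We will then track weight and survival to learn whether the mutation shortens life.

Pilot subcutaneous injection first, with protocol approval. When p53 is primed, intraperitoneal tamoxifen in oil can severely injure the gut, making a survivable genotype look lethal. Your littermates would give no warning, because the damage needs both mutation and procedure.

For mice over 20 g, inject 3 mg under the back skin, then 2 mg daily for three days. Weigh daily, and confirm switching by allele-specific PCR, expecting comparable recombination. The evidence covers only one Mdm2 allele, so if your mutants sicken, compare both routes at equal dose and recombination.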